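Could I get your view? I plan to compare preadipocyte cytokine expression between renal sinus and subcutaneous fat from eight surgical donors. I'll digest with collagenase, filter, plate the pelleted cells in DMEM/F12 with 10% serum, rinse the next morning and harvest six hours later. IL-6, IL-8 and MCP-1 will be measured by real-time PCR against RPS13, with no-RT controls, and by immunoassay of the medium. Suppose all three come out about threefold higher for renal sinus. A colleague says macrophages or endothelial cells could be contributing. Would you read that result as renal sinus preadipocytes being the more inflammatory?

What matters is which cells are in the dish at harvest. Your pellet is the whole stromal vascular fraction, and it gets only overnight attachment and a rinse. That removes most red cells and lymphocytes, but macrophages adhere well and some endothelial cells will stay. There has been no expansion or passaging to dilute them out.

Could they explain a threefold difference? Macrophages freshly exposed to collagenase and plastic can make far more of these cytokines per cell than stromal cells, particularly IL-8. As a rough illustration, at twentyfold higher output, 2% macrophages in one culture and 17% in the other would give threefold with identical preadipocytes. That is plausible between depots, and macrophages also stimulate neighbouring preadipocytes. RPS13 normalisation and no-RT controls cannot identify the source, and the immunoassay samples the same mixture.

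So I wouldn't yet attribute this to preadipocytes. It would show that the early adherent stromal vascular cells from renal sinus produce more cytokines, and your colleague's explanation remains a serious one. Sort or bead-deplete CD45-positive and CD31-positive cells from both depots before plating, confirm purity by flow cytometry at harvest, and assay the removed fractions too. If the difference persists in the CD45-negative, CD31-negative, CD34-positive cells, your reading is supported.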